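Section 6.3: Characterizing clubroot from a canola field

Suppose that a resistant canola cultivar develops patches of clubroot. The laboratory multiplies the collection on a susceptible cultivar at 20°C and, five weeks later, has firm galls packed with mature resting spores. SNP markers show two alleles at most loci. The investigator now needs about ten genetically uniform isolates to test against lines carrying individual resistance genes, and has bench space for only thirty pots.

The best starting unit is one infected host cell. Thirty single-spore inoculations would probably yield only a handful of isolates, whereas a cell's thousands of spores usually establish. Their number does not preserve the gall's diversity, since such isolates are usually nearly pure.

Reserve parental tissue for DNA. Digest chopped fresh gall in protoplast buffer containing 1% cellulase and 0.5% pectolyase for 90 minutes, shaking gently in darkness at room temperature. Select intact, spore-filled cells with no internal boundaries, and pass each through fresh water drops until no loose spores remain. Vortex gently with small beads in 100 µL of water for about 12 minutes. Inoculate one pot of three six-day-old susceptible seedlings per cell, and harvest five weeks later.

The method rests on one laboratory's work, and occasional isolates stay mixed. Screen each with the parental markers, then sequence parent and isolates to 40× or more. At a minimum depth of 10 and minor-allele frequency of 5%, mixed SNPs divided by all called SNPs should be about 1% or less. Test several accepted isolates, because one gall can contain several races.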